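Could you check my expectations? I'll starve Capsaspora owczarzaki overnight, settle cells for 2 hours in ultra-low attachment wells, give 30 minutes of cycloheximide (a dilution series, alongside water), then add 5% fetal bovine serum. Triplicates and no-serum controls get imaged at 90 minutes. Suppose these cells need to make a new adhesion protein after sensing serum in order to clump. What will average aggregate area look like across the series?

The prediction follows from the order of events. Cycloheximide arrives 30 minutes before serum and remains during induction. It normally arrests translation within minutes, so the block should be in place before the cells sense the cue. If clumping requires an adhesion protein made after that point, existing proteins cannot substitute, and aggregation should weaken as translation falls.

One concern is that Capsaspora might exclude the drug or have resistant ribosomes. Cycloheximide is a small, membrane-permeable molecule that targets a widely conserved site on the eukaryotic large ribosomal subunit, and these amoebae have no cell wall to cross. Resistant eukaryotes exist, but nothing given suggests that this is one. A modest difference in sensitivity would merely shift the curve along the dilution series. Hiding the requirement would take substantial translation even at the highest dose, which is unlikely if the series reaches roughly 100 µg/ml. A metabolic labelling check would become important chiefly if the curve proved flat.

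High doses could also reduce clumping by making cells generally unwell. However, total exposure is only two hours, and cycloheximide usually acts reversibly over such a period. Any such effect would push in the predicted direction, so it limits how specifically a decline can be attributed to an adhesion protein without changing the forecast.

Average aggregate area should therefore fall as cycloheximide concentration rises. Water controls and the lowest doses should show large serum-induced aggregates, intermediate doses should show smaller clumps, and fully inhibitory doses should level off near the no-serum value. That floor will be above zero if single cells and chance contacts are counted. The no-serum wells should stay low throughout, and the midpoint of the decline will have to be read from the data.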